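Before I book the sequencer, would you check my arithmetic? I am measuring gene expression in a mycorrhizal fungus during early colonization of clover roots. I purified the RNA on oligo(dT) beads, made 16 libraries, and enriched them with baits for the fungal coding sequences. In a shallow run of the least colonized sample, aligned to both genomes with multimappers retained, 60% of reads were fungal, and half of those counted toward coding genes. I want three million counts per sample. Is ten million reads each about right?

Captured libraries contain the baited transcripts plus whatever else comes through the washes. When a eukaryote is captured from total RNA, that can include heavy multimapping rRNA, leaving only 20-30% of its mapped reads countable. Scarce targets suffer most, even when bacteria from the same material give around 90% coding reads. Labs differ on how much this happens, which makes a local pilot the right check.

Your oligo(dT) step already selected polyadenylated RNA, removing most rRNA before the libraries existed. About half of fungal reads counting is just what that preparation should give, and you measured it in your hardest sample. Go ahead with these libraries.

The usual calculation applies: 3 million / (0.60 × 0.50) = 10 million reads per sample, or 160 million for all 16. Add your normal allowance for duplicates. If you expect to discard a fifth, for instance, order 12.5 million each.

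When the run finishes, confirm that the other samples have similar fractions, and downsample to see that gene detection has reached a plateau. Then analyze expression as planned.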